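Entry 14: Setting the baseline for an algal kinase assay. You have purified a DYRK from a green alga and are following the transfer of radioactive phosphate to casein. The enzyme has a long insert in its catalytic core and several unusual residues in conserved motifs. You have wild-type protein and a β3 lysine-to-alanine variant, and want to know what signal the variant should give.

Allow for anything from background to half of wild type or more. Divergent DYRKs can tolerate losing this lysine, although how often is unknown. Make activation-loop and catalytic-aspartate mutants too, and assay equal amounts together, within the linear range, beside a mock purification. Percentage activity is 100 × (mutant − mock) / (wild type − mock). Use a well-behaved variant near background as your inactive control. Do not choose by cellular phenotype, because a half-active protein can be strongly dominant negative while much less active ones have no effect.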